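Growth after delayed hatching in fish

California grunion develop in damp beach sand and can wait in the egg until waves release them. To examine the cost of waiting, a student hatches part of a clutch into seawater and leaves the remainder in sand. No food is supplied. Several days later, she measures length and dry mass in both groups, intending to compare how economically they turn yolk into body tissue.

She must first inspect the guts. Larvae in seemingly clean water can swallow enough microbes and debris to fill the gut and produce feces within two days, while siblings out of water remain yolk-laden. This warning rests on qualitative evidence from one frog, so it needs checking in fish.

Examine both groups microscopically at matched ages, starting at hatching, and score yolk, foreign contents and feces separately. Compare the speed or efficiency of yolk use only before ingestion starts. Afterward, extra mass may include both gut contents and tissue built from food.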